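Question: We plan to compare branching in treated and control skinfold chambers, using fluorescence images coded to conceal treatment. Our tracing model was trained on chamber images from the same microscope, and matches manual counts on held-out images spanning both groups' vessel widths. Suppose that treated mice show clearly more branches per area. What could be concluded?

Model answer: Observer bias is the obvious worry, but the images are coded. A subtler concern is that a learned rule supplies the count, and such rules make unfamiliar objects resemble their training examples.

That requires a mismatch between training and use. A tool trained on chick membrane and fundus photographs can turn one thick chamber vessel into a mesh and count forks repeatedly, perhaps because the width is unfamiliar. Counts can reach about ten times manual ones while lengths agree and overlays look good, so its users should inspect the widest vessels first.

This model, however, learned on chambers and agrees with people across the relevant widths. Use its counts as they stand, compare groups with mice as replicates, and conclude that treated chambers have more branches per area.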